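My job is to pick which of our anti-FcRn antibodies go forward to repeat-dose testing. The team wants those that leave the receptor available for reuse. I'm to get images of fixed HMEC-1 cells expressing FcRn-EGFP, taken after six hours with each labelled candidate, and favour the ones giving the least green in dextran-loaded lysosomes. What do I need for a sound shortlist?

That ranking could reward the wrong antibodies. In these cells, ligand-bearing dextran spots can lack detectable GFP even after fixation and neutral washes, although permeabilized cells show receptor in LAMP-1 compartments. Whether acid or marker choice accounts for this is unsettled.

I'll request fresh coverslips, fixed, treated for 20 minutes with 0.25 mg/mL saponin in neutral PBS, stained for LAMP-1 and imaged in neutral buffer, with no-antibody and untransfected controls. I'll compare candidates on receptor delivery to late endosomes/lysosomes, and credit none with recycling on darkness alone.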